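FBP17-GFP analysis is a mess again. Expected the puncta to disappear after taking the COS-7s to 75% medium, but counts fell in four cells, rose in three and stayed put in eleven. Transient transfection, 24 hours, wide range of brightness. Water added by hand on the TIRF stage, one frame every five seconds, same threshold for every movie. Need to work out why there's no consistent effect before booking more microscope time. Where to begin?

Begin with the existing movies, since the likeliest problem is one threshold across very different expression levels. Subtract background, detect spots relative to local noise, normalise counts to each cell's baseline and plot response against starting brightness. If only bright cells with static puncta resist, that suggests overexpression assemblies, so you need less DNA and dim cells at 12 to 16 hours.

Next is delivery, because hand-added water mixes unevenly. Responses clustering by dish would point there, and exchanging with warm, premixed medium fixes it. Blurring or whole-field intensity jumps at addition would mean you need focus lock.

If reanalysis shows nothing, 75% may be too mild, since spare membrane can unfold without a lasting tension rise. Book one short session comparing isotonic exchange, 75% and 50%, at one frame per second to catch transient losses. This buffering may not hold in COS-7s, so check tether force if the puncta still persist.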